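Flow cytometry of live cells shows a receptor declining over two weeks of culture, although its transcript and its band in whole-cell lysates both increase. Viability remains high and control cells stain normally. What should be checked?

Check first whether the receptor has moved inside the cells. Live staining sees only the surface, whereas a lysate includes everything, so internalisation or retention in the secretory pathway best fits this pattern. Stain intact and fixed, permeabilised cells from early and late cultures side by side, with an antibody that tolerates fixation. Falling surface signal with rising total signal supports redistribution, and microscopy will show where it has gone.

Internalisation driven by ligand accumulating in the culture is my first bet, and would put receptor in EEA1 or LAMP1 positive compartments. Wash the cells into fresh medium, or neutralise the ligand, and restain after about 4 and 24 hours to look for recovery. Conversely, late conditioned medium should lower staining on early cells at 37°C. If so, more frequent feeding or lower density should help.

Bound ligand can also mask the antibody's epitope while the receptor stays on the surface. Suspect this if conditioned medium reduces staining even on ice, where endocytosis largely stops. A noncompeting antibody clone is the simplest test and also the fix. A brief cold acid wash, around pH 3 for a minute or two, is an alternative.

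If the receptor instead overlaps with an ER marker such as calnexin, it is probably being made but not exported. For a glycoprotein, digest the lysate with Endo H, using PNGase F for comparison. A growing Endo H sensitive fraction indicates immature receptor, and reducing expression often helps if it comes from a transgene.

Shedding is less likely if the increasing band is full length, so check its size and which domain the blotting antibody recognises. Soluble receptor in the medium and rescue by a metalloprotease inhibitor would support it. For adherent cells, also try EDTA detachment, since older, denser cultures often get longer trypsinisation.

Should the results remain ambiguous, surface biotinylation followed by streptavidin pulldown and blotting measures surface receptor independently of the flow epitope.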